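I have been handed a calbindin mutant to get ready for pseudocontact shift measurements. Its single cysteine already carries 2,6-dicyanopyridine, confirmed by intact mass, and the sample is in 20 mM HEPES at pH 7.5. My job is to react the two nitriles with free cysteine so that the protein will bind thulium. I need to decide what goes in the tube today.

My instinct, from related cyanopyridine ligations, is 10 mM cysteine overnight. But this condensation is much slower and depends on salt. In this buffer I should expect neither nitrile to react, and adding 300 mM NaCl alone would probably get me just one.

So I need both 300 mM NaCl and 0.5 M cysteine, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C for 30 minutes. The salt effect may vary between proteins, so I will confirm a 208 Da gain before desalting.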